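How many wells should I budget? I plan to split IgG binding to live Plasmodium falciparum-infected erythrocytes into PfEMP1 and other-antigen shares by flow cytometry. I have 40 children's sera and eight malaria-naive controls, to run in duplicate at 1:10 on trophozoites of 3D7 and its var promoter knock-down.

Best answer: The count depends on your zero, which at present is a silenced gene family. Silencing can let through enough product for a sensitive assay to register. Mice with a toxin receptor gene blocked by a stop signal can still suffer toxin damage, possibly through slight read-through.

Your sera would similarly find residual PfEMP1. It probably explains about half the knock-down's signal, doubling the apparent other-antigen share however many replicates you run.

Budget 384 wells, covering both lines with and without mild trypsin. Digest at 10 µg/mL for 15 minutes at 37 °C, add inhibitor and wash. This generally strips PfEMP1, while the RIFIN antigens reportedly withstand it, although 1 mg/mL cleaves them. Check that both digested lines approach one floor. Then, with background-corrected signals P for mock-treated parent and T for digested knock-down, report (P − T)/P for PfEMP1 and T/P for the rest.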